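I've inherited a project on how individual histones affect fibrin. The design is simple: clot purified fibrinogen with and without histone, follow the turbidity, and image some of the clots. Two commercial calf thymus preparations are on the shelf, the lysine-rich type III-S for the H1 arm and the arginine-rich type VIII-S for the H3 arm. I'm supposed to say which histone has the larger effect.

Before comparing two proteins, I need to know that I have them. These labels only describe amino acid content. Type III-S should indeed be largely H1. But H4 is rich in arginine just as H3 is, and core histones purify together. The likely makeup of VIII-S is mostly H4 and H2 variants, with too little H3 even to call it enriched.

The biggest decision is therefore to buy individually purified or recombinant H3. Any VIII-S arm I retain gets dosed by mass and named "mixed core histones," with its lot recorded.

The composition evidence comes from a single laboratory, so I want tryptic LC-MS/MS on our bottles, totaled by family without double-counting shared peptides. Digestion can underrepresent H3, which makes a 15% SDS-PAGE gel beside purified standards worthwhile.

Matching our clots to published ones won't authenticate anything. VIII-S can make fibers thicker or thinner, and its turbidity increase may rival the H1 fraction's or fall well short. I'll judge each preparation against our own histone-free clots and take thickness from electron microscopy.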